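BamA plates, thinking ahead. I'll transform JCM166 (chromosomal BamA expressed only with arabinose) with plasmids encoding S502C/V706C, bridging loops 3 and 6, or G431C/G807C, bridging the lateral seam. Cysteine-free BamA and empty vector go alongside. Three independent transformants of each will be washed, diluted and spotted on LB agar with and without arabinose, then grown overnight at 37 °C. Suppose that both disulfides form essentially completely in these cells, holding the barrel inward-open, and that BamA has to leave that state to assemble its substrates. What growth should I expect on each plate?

With arabinose, the cells have wild-type BamA, while without it they depend on the plasmid copy once their inherited protein is diluted out. A barrel trapped inward-open cannot assemble essential outer membrane proteins, including new BamA.

I wonder whether the cysteines themselves could ruin the protein and mimic locking. They would have to remove most of its activity, which seems unlikely for these small substitutions, and essentially complete disulfide formation argues for a folded barrel. It would also change only the explanation for failed growth. Single-cysteine mutants or rescue with a reductant such as TCEP would confirm the attribution.

Could locked BamA poison the arabinose plate by competing for partner lipoproteins? I would expect that to require substantial overexpression, and smaller colonies are likelier than death. Inherited BamA could also support a few divisions without arabinose, but far too few to make colonies.

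I therefore expect all four strains to grow with arabinose. Without it, cysteine-free BamA should grow through the dilution series, while S502C/V706C and G431C/G807C should fail like empty vector, with at most a faint haze or rare suppressors in the densest spots.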